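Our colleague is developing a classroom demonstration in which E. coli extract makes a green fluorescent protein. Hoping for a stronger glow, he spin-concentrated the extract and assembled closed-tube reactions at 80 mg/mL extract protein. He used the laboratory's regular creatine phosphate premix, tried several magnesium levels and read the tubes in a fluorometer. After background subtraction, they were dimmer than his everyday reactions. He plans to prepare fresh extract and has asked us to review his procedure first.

The extract may be fine. The main weakness is that he increased it while leaving the nucleoside triphosphates (NTPs) unchanged. The best NTP level climbs with extract concentration, and at this density a regular premix can cost most of the yield. Magnesium alone is unlikely to repair that. Doubling or tripling NTPs often recovers much of it, although the same addition suppresses an everyday reaction.

We recommend the following before he discards anything.

1. Assay the extract's protein, excluding RNA, and calculate the final mg/mL in each tube.
2. Make the premix without NTPs. Prepare them separately, taking 1× as final concentrations of 1 mM ATP, 1 mM GTP, 0.67 mM CTP and 0.67 mM UTP.
3. Use 80 mM creatine phosphate and 0.4 mg/mL creatine kinase, with 2× NTP and about 14 mM added magnesium as the starting condition.
4. Run 1×, 2× and 3× at both 80 mg/mL and his everyday extract concentration. This is the decisive step. Continue toward 6× if yield is still climbing, and redo the grid if he changes energy source.
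5. Adjust magnesium around the best NTP level. Count what the extract carries in, and allow for about 3.3 mM of magnesium-binding nucleotide per 1×.
6. Measure product on a gel, because dense extract autofluoresces strongly. With superfolder GFP, he can run unboiled samples on SDS-PAGE and compare the fluorescent band with purified standards on that gel.
7. Repeat on separate days, checking that extra NTPs help the dense reaction and that its optimum lies above the dilute one's.

These amounts rest on limited evidence, so his own grid should decide the recipe, particularly if he uses a T7 promoter. He should also expect the glow to approach its usual brightness without much exceeding it. For a classroom, ordinary extract may remain the economical choice.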